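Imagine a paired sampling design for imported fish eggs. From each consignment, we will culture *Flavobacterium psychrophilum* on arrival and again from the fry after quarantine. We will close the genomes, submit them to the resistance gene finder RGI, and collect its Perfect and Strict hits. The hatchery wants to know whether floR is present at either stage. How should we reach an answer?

Begin with what the categories mean. Each gene has a bitscore cutoff, and any hit below it is called Loose, however small the gap. For floR the bar is 750. Florfenicol-resistant members of this species can carry a full-length variant with about 99% identity, which the online RGI of 2023 and 2024 scores about 1% too low. Collect only Perfect and Strict hits, with no nudging, and you lose it.

If our release behaves that way, eggs and fry could both look negative while carrying the gene. So we take a public genome known to have the variant and analyse it three ways: as usual, with Loose hits included, and with ResFinder, allowing imperfect matches.

Should only our usual run fail, the first repair to try is reading the Loose hits. There will be around a hundred distant ones, so we might begin by requiring 80% identity and 80–120% of reference length, then inspect alignment coverage and seek ResFinder's agreement. We tell the hatchery "not detected" only with a procedure that finds the known carrier.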